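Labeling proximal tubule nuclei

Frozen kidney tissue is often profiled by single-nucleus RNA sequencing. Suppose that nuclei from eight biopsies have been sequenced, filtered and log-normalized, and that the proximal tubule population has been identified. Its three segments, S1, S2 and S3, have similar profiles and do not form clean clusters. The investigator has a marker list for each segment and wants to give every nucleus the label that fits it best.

Choosing the highest of three scores is fair only if they share a baseline. The usual SCANPY and Seurat scores do not ensure this, because they subtract controls drawn from about 25 expression bins. The top bin, where markers often lie, is so wide that its lower genes score too low and its highest genes too high. Each list acquires its own offset, even if no genes are shared. Distinct lineages usually differ enough to overcome it, but neighboring segments can collapse into one label.

The default should therefore be Adjusted Neighborhood Scoring (ANS), which matches controls to each marker's expression.

1. Pool the proximal tubule nuclei from all biopsies, since separate scoring changes the controls and amplifies batch differences.
2. Sort all genes by mean log-normalized expression in this pool.
3. Set the control size to c = 100. Discard markers among the top c/2 = 50 genes, which cannot be matched. If few remain, extend the list or lower c.
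4. For each signature, remove its genes from the sorted list and average the gene means in every window of c consecutive genes.
5. Give each marker the window whose average lies closest to its own mean. This is the step that removes the offset.
6. In each nucleus, calculate score = mean over markers of (marker expression − mean expression of its controls).
7. Assign the segment with the highest score.

Each signature should now average near zero. Plot the scores within independently identified groups, and suspect an offset if one signature leads in all of them. Where reference labels exist, compare your balanced accuracy with that of ten-fold cross-validated logistic regression on the same scores. A large gap indicates mismatched scales, while two low values indicate weak signatures.

The scores depend on which nuclei were included, so they cannot prove that S3 was sampled. Use the continuous values to describe transitions between segments.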